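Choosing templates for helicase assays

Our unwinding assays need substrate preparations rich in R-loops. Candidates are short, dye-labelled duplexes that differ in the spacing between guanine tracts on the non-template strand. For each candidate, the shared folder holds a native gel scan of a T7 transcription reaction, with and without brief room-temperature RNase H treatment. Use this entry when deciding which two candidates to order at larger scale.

Rank candidates by their undigested lanes.

1. Divide the sum of both R-loop bands by total lane DNA. R-loops containing short-loop quadruplexes can partly withstand RNase H, so ranking by digestible signal could discard your best substrate.
2. Verify identity by replacing GTP. ITP plus GMP should eliminate both bands, and 7-deaza-GTP plus GMP only the slower.
3. Include untranscribed, quadruplex-folded DNA, because folding alone causes a small shift that must not be counted.
4. Before ordering, run digestion time courses at 25 and 37 °C, because findings on resistance vary between labs.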